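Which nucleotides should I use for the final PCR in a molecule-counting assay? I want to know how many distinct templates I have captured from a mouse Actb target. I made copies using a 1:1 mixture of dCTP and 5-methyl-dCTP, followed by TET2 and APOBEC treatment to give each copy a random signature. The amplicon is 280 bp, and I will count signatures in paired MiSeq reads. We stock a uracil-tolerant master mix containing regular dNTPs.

DNA of around 10 kb can amplify poorly after TET2/APOBEC conversion unless the PCR itself contains 5-methyl-dCTP. That is a concern for long templates, however, and yours is 280 bp. No need for the additive has been shown for short libraries.

Go ahead with your regular master mix. The signatures are already fixed, and ordinary nucleotides will copy them. Use primers whose sites resist conversion or convert predictably, follow the supplier's cycling instructions, and stop once you have enough product. Confirm the band, sequence it, and count the distinct signatures.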